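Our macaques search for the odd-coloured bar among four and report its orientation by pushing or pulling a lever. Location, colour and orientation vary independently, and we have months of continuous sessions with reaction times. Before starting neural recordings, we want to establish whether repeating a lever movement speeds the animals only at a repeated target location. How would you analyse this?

Look beyond the preceding trial, because priming that seems local there may reach other locations from older trials. Fit lags one to eight jointly, with response match, location history, their interaction and colour match. Call priming strictly local only if different-location intervals exclude a meaningful benefit both at lag one and across preselected older lags.

Then sum past response matches (±0.5), weighted by a fitted decay λ^(lag−1) and a spatial rule. Compare uniform, same-location-only and exp(−distance/σ) rules by AIC. The evidence is slight and comes from humans, so check each monkey separately.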